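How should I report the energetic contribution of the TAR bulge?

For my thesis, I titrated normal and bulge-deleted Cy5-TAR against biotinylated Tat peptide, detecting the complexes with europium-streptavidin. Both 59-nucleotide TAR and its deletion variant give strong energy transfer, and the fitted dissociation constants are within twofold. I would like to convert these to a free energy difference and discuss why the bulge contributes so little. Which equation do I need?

Use ΔΔG = RT ln(Kd,mutant/Kd,wild type), but probably not on these fits. Tat recognizes the bulge, so strong signal without it suggests nonspecific association, which streptavidin detection and long RNA can both encourage. Moving biotin onto the RNA is unlikely to help. Try FLAG-peptide, europium anti-FLAG and a Cy5 hairpin of about 30 nucleotides, and expect less light. Before refitting, confirm that bulge deletion and arginine substitution reduce the signal, and that unlabeled wild type competes while unlabeled mutants do not. These checks matter because evidence across buffers is lacking.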